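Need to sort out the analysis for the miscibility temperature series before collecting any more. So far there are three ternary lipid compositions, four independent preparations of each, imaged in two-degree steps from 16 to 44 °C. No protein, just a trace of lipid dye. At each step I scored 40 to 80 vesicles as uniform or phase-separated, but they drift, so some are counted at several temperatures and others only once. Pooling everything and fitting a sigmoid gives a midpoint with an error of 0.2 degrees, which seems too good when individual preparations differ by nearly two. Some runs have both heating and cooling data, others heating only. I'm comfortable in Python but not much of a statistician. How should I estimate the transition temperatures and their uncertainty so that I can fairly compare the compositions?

Fit each preparation separately and compare compositions using the four midpoints from each. Your 0.2 °C error is too small because pooling treats every vesicle as independent and ignores variation between preparations.

Use heating runs for the main comparison, since every preparation has one. Fit the separated and uniform counts against temperature with a binomial GLM in statsmodels. With the default logit link, the midpoint is minus the intercept divided by the slope. Plot every fit over its data. If the fractions level off short of zero or one, fit the plateaus too by binomial likelihood in scipy, and define the midpoint consistently. A transition outside your range should be reported as a bound.

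For each composition, show all four midpoints with their mean, standard deviation and 95% confidence interval. With four preparations, that interval is the mean plus or minus 3.18 times the standard error, so a standard deviation of 1 °C gives about ±1.6 °C. Weight preparations equally. Recounting vesicles mainly makes the individual fit errors too optimistic, and this approach does not use those, so you need no tracking.

Compare compositions with Welch's t tests, applying Holm correction to the three comparisons, and report the differences with confidence intervals. If compositions were made side by side in batches, use paired tests. A mixed logistic model is an alternative, but adds little with twelve preparations.

Fit cooling runs separately and calculate heating minus cooling within each preparation. A consistently higher heating midpoint suggests thermal lag or slow domain formation, so equilibrate longer. A shift that follows illumination time suggests photooxidation, which you can check in a previously unexposed chamber.

Put further effort into more preparations rather than more vesicles. With a standard deviation of 1 °C, about seven per composition gives reasonable power to detect a 2 °C difference.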